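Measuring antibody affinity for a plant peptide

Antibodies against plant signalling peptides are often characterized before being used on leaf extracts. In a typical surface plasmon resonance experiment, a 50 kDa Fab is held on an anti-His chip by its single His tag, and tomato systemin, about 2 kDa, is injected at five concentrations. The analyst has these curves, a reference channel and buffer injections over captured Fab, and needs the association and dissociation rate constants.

After both subtractions, inspect the curves for sagging plateaus or negative tails that worsen with concentration. Antigen binding can apparently release Fab, which antigen-free blanks cannot correct. The mechanism is unproven, but losing 1% of the Fab would erase a quarter of systemin's maximum signal.

If these signs appear without reference binding, replace global 1:1 fitting with separate fits. Fit association, cut before the downturn, to R = Req × (1 − exp(−kobs × t)); the slope of kobs against concentration is ka. Fit dissociation to R = A × exp(−kd × t) + offset, allowing negative offsets. Confirm that shifting the windows leaves both rates stable.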